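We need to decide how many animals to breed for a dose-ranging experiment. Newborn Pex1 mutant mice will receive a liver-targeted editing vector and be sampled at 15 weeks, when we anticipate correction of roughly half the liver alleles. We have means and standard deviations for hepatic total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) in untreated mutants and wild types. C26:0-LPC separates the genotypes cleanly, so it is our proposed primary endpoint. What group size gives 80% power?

Hydrolysis makes total C26:0 a sum, T = L + R, where L is the small LPC pool and R is everything else. Because R dominates, T can approach normal while L, with its own sources and turnover, stays unchanged. Limited mouse evidence suggests exactly this through four months, even within corrected liver.

At two-sided 5% significance, each group needs n ≈ 16(SD/Δ)², where Δ is the expected treatment effect. For C26:0-LPC, Δ ≈ 0, so no practical group size suffices. Power on total hepatic C26:0 instead, taking Δ as most of the genotype gap, and check LPC secondarily.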